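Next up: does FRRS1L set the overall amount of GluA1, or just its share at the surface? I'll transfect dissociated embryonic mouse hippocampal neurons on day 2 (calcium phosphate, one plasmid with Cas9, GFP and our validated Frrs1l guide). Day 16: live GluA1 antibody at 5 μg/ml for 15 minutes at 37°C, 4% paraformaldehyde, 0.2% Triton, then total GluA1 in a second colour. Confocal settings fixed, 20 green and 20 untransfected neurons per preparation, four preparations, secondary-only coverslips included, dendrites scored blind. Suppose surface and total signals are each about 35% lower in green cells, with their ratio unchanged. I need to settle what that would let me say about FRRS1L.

Your live stain relies on intact membranes, an accessible extracellular epitope and limited trafficking during labelling. Dissociated hippocampal neurons are the standard material for it and provide the first two. At 37°C some labelled GluA1 will internalise, but those receptors were on the surface when bound, and exchange over 15 minutes should involve a minority. Hiding a substantial fall in surface share would take a large, compensating increase in cycling in green cells, which is unlikely and would not explain the lower total.

Transfection and prolonged Cas9 and GFP expression could themselves lower GluA1, and untransfected neighbours do not control for that. However, acute calcium phosphate stress is two weeks past, and neurons generally tolerate these proteins. A 35% loss in healthy-looking dendrites is more than I would expect from that burden, and a non-targeting guide would confirm it.

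You could say that FRRS1L is needed to maintain the overall amount of dendritic GluA1, with surface GluA1 falling in proportion and no detectable change in its surface share. Keep the word dendritic, since that is what you score. The result leaves open whether FRRS1L acts on receptor synthesis, assembly, stability or export from the soma.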